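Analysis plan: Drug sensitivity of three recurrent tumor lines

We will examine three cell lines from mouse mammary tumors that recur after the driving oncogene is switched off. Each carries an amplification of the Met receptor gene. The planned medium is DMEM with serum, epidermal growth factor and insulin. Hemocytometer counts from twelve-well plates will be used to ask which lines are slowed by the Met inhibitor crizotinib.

A cell count can reveal blocked proliferation only if the control cells proliferate. In one Met-amplified line from a recurrent mouse mammary tumor, that takes hepatocyte growth factor (HGF), the Met ligand. Serum, epidermal growth factor and insulin do not replace it. Any of our lines with the same need could be misclassified in the planned medium. Other labs' findings are mixed, so each line will get its own test.

After washing out any HGF, we will seed triplicate wells and record starting counts. The four treatments will be solvent alone, 500 nM crizotinib, solvent with 250 ng/mL HGF, and crizotinib with HGF. The outcome will be doublings over three days, calculated as log2(final count/starting count).

The first contrast, between solvent groups, will establish the need for ligand. The second will compare drug with solvent within each medium.

A line growing in neither medium will remain unclassified until its culture is fixed. One indifferent to HGF will be scored without it, and one merely helped will be scored both ways. One that requires HGF will be maintained and scored in HGF.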